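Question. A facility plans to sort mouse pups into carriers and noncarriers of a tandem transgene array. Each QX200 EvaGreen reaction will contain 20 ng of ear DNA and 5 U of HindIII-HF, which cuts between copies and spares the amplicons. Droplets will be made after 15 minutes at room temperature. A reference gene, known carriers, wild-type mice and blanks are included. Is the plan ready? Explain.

Model answer. The plan relies on an enzyme acting in a mixture and at a temperature chosen for other reasons, so its activity cannot be taken for granted. In fact, HindIII-HF leaves genomic DNA mostly uncut under these conditions. Linked copies will travel together, and a whole array may register as one molecule.

This would mislead anyone asking how many copies a pup carries. The facility asks only whether it carries any. Twenty nanograms represents roughly 3,000 diploid genomes, so even wholly intact arrays will give a carrier abundant positive droplets, while a noncarrier stays at background. No degree of incomplete cutting can turn one result into the other. The plan is ready to run unchanged.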